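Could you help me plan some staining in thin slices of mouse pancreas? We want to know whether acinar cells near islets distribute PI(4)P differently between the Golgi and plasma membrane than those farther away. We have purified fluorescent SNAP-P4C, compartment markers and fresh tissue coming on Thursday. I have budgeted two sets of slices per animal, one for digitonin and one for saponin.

Put both sets through saponin. The two-detergent arrangement comes from PI(4)P antibodies, whereas recombinant P4C can show plasma membrane, Golgi and endosomes together. Separate sets would prevent you from comparing pools within an acinar cell.

Fix for 20 minutes at room temperature with 4% paraformaldehyde and 0.2% glutaraldehyde in PBS, prewarmed to 37°C. Rinse twice and quench for 20 minutes in 50 mM ammonium chloride. On ice, wash with 10 mM PIPES, 10 mM NaCl and 1 mM MgCl₂, pH 7.2. Stain there for 45–60 minutes in that buffer plus 5% BSA, 0.5% saponin and 500 nM probe. After three cold washes, post-fix in 2% paraformaldehyde for 10 minutes on ice and 10 at room temperature. Quench, rinse and mount.

Using marker masks, divide each cell's mean Golgi intensity by its mean plasma membrane intensity, both background-subtracted, to get a relative index.

Thin tissue can be stained, but evidence for simultaneous detection is largely qualitative and from HeLa cells. First check in live slices, treated before fixation, that GSK-A1 mainly lowers surface staining and PI4KIIIβ-IN-10 mainly lowers Golgi staining.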